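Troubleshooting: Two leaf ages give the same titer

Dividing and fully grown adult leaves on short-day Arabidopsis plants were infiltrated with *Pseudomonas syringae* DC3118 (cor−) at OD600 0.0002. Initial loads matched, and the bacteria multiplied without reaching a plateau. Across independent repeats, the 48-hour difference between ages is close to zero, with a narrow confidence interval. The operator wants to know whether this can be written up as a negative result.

Yes, it can. Equal titers can mislead when the inoculum is wild-type DC3000, whose coronatine probably conceals resistance differences by weakening salicylic acid defenses. Reports of that effect are mixed, so anyone using wild type should check it against a coronatine-deficient strain.

DC3118 is already coronatine-deficient, which removes that explanation here. Proceed with the ordinary analysis. Report the young-minus-mature difference in mean log₁₀ CFU/cm² with its interval, and state that you detected no age difference in post-entry resistance to this strain under your conditions.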